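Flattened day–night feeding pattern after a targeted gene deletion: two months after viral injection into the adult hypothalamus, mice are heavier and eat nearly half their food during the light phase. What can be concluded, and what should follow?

The manipulation has probably disrupted feeding timing and energy balance, since controls typically eat only 20 to 30% of their food in the light. That doesn't establish a clock defect or a direct gene function. Obesity itself flattens feeding, and neuron loss from the deletion or Cre toxicity could mimic a hypothalamic lesion. Deleting GABA-A γ2, for example, can kill adult paraventricular neurons by two months, probably through overexcitation.

Start with histology in a subset, checking injection spread, deletion, neuron counts, cleaved caspase-3 and gliosis against floxed mice given GFP and wild-types given Cre. In the rest, measure hourly intake in grams, then record activity for two weeks in constant darkness. Preserved activity rhythms would argue against central clock failure.

In a new cohort, measure weekly to see whether feeding shifts before weight rises or neurons die, taking brains at four, eight and twelve weeks. Dark-only feeding, alongside a calorie-matched group fed around the clock, can separate timing from overeating.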